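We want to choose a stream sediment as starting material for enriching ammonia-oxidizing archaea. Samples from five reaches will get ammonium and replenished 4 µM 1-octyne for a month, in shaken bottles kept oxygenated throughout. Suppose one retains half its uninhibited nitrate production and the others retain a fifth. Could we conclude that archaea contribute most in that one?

**Best answer:** Oxygen depletion is the usual objection to month-long incubations, but your bottles stay aerated.

My concern is that you identify one group by assuming another has been stopped. Treatments often merely slow their targets, and what continues gets misread. In trypanosome parasites, for example, diluting a radioactive amino acid is meant to end protein labelling, yet some lines keep incorporating it, possibly from an internal reserve, and protein transport looks falsely slow.

Your unwanted contribution would come from ammonia-oxidizing bacteria. They can keep half their activity or more under that octyne regime, and the fraction varies between sediments. Your winner could simply be where octyne works worst, leaving you to spend months enriching bacteria.

Before ranking, run uninhibited, octyne, acetylene and no-ammonium treatments for every reach, with bacterial and archaeal amoA qPCR at both ends of the incubation. If bacterial copies and nitrate both rise under octyne, fit growth and nitrate across treatments to estimate that sediment's own degree of inhibition. Then rank the reaches by their estimated archaeal contributions.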